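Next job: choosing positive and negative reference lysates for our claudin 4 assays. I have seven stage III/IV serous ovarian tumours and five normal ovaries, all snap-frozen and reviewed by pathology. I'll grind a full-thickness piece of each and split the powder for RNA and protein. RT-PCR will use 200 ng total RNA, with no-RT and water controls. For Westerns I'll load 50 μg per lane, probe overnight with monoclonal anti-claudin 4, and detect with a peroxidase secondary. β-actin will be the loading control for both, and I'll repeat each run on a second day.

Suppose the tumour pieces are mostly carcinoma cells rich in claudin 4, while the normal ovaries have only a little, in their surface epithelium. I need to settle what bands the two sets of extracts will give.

A claudin 4 molecule in one of these tumours sits in a carcinoma cell membrane when the blood supply is clamped. Over the following minutes the cell runs short of oxygen and ATP, and its junctions may loosen and be internalised. The protein is still present, however, and a total extract collects it wherever it lies. Its message is more fragile, but erasing a large difference would take extensive degradation, which is unlikely with ordinary handling before snap-freezing. Freezing then halts turnover. Provided the powder stays frozen until it meets RNA denaturant or detergent buffer with protease inhibitors, both molecules should reach the assay largely intact.

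In a normal ovary, the same molecule occupies a single delicate layer of surface cells, some of which may be rubbed off in transfer. On grinding, what remains is mixed with a far larger mass of stroma, so it contributes very little to 50 μg of protein or 200 ng of RNA. β-actin comes from all the cells and will not correct for this. The dilution could easily be a hundredfold or more, as a rough estimate, and would matter greatly for a claim about overexpression per epithelial cell. Here the aim is only to obtain extracts rich and poor in claudin 4, and dilution makes the normal ovary a better negative.

The tumour extracts should therefore give a clear Western band at about 22 kDa and a strong RT-PCR product of the expected size, with some variation among the seven. The normal extracts should give a faint or absent protein band and a weak or absent PCR product, which may become visible at high cycle numbers. Both sets should show β-actin, at about 42 kDa on the blot, while the no-RT and water lanes stay blank. A consistently strong tumour will serve as the positive reference, and the cleanest normal ovary as the low or negative reference.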